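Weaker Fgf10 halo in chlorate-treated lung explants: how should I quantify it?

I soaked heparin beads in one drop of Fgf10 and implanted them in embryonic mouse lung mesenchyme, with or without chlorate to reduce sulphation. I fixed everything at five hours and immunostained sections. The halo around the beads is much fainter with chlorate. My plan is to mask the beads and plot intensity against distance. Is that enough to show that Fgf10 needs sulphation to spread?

Best answer: Not yet, because tissue can change how much protein a bead retains. Your treated beads may have run low, and a halo that is faint now could have been brighter than control earlier.

Before masking anything, measure a thin band just inside each bead's edge. If it saturates, add a shorter exposure, identical for both groups. Then repeat the experiment with parallel fixations at, say, one, two and five hours.

Measure the tissue in 10 µm rings out to about 200 µm. Subtract the corresponding blank-bead background from bands and rings, and scale everything to the earliest controls' mean innermost ring. Test bead signal first, using a treatment-by-time ANOVA with confidence intervals.

Where the beads match, compare profile areas and decay slopes. Where they differ, report that and use earlier, matched times. Dividing by final bead brightness is not a validated fix, since the halo also reflects earlier output.

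Chlorate may not deplete your beads at all. If it does, your five-hour images alone cannot separate source effects from tissue effects.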